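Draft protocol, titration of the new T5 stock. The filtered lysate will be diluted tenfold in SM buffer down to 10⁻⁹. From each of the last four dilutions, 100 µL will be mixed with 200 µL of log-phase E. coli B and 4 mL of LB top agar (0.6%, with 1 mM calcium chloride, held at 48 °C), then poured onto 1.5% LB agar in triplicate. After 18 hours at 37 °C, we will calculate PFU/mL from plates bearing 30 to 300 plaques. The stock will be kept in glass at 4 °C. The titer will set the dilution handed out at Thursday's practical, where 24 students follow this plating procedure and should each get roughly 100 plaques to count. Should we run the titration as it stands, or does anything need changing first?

I need a titer that predicts what the students will see, so I should first check that this combination gives plaques at all. E. coli B is a classic T5 host and carries the FhuA receptor. T5 needs calcium for productive infection, and the top agar supplies it at 1 mM. There is no separate adsorption step, but the phage can adsorb in the soft agar, and brief exposure to agar held at 48 °C is routine for both phage and cells.

Could the dilutions miss the countable range? The last four are 10⁻⁶ through 10⁻⁹. With 100 µL plated, 30 plaques at the first corresponds to 3 × 10⁸ PFU/mL, and 300 at the last to 3 × 10¹². A typical T5 lysate, around 10⁹ to 10¹¹ PFU/mL, sits well inside that span, and I have no reason to think this one is unusual.

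I also wonder whether 18 hours is long enough for plaques to merge. That would worry me with T7, whose plaques keep expanding, but T5 makes modest plaques that should remain countable overnight in 0.6% agar. As for the titer drifting before Thursday, filtered T5 lysate keeps well in glass at 4 °C, so I expect no meaningful loss over a few days.

That leaves the transfer from my plates to theirs. Plating efficiency depends on host, medium and method, but the students will follow this same procedure, so the titration measures exactly the quantity I need. Even at the bottom of the counting range, triplicates give about 90 plaques and a counting error near 10%. Students' plates averaging 100 will scatter by about 10 plaques from chance alone, and somewhat more from pipetting, which is fine for a target of roughly 100.

I am confident the protocol is sound, and I will run it as it stands. The titer is the mean count divided by 0.1 mL and by the dilution plated, and for Thursday I will dilute the stock in SM to 1,000 PFU/mL, so that each 100 µL delivers about 100 plaques.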